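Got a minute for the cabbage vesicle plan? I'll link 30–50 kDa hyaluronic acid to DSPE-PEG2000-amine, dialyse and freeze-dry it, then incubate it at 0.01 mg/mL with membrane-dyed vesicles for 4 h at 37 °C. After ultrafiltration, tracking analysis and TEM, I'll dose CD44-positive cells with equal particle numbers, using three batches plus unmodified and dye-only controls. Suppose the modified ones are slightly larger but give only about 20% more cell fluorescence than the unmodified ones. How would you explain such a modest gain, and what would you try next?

Free micelles could pad your particle count, but 0.01 mg/mL is only roughly 0.25 µM conjugate, around or below where PEG-lipids start forming micelles, and those would mostly be too small for tracking analysis anyway. The size increase fits some insertion. Unmodified vesicles probably enter cells readily already, so a light coat may add only a little CD44 uptake to a large background, with its negative charge also reducing nonspecific sticking. I'd read the 20% as modest targeting from a sparse coat. Next, titrate the conjugate upward, removing the excess and measuring bound hyaluronic acid, shorten the uptake period, and check that free hyaluronic acid competes away the gain.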